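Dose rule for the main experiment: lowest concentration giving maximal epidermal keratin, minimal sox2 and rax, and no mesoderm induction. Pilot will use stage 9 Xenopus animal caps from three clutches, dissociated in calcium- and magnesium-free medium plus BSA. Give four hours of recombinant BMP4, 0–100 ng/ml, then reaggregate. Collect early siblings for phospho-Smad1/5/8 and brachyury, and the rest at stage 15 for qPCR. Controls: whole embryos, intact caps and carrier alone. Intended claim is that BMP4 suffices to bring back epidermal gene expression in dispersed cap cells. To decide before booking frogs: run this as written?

Dispersing cap cells washes away their own BMP signal, so the claim depends on the carrier-only cells really losing epidermal fate. Four hours from stage 9 takes them into gastrulation, and if that were too short, or reaggregation restored enough endogenous signaling, they would make keratin anyway. But you would see that directly, as carrier samples resembling intact caps, with little sox2 or rax. An inactive protein lot would be equally obvious from phospho-Smad1/5/8, and the BSA limits losses to plastic at the low doses.

The more interesting case is a convincing keratin curve that means something else. High BMP4 can induce ventral mesoderm in competent cap cells, and that mesoderm could then signal to its neighbors in the reaggregate, making the epidermis a secondary effect. Looking only at stage 15 might miss a transient mesodermal response. You are measuring brachyury in early siblings, though, when that response should be visible, and your rule excludes any dose that produces it.

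Could BMP4 merely be keeping epidermal cells alive, or could stubborn pieces of outer layer be supplying the keratin? Undissociated pieces would contribute to the carrier samples too, and have no reason to follow the dose across three clutches. Selective survival is harder to exclude formally, but turning a largely neural population into a largely epidermal one that way would take substantial cell loss, which should be apparent when you reaggregate. Your wording is also suitably limited. Saying that BMP4 suffices to restore epidermal gene expression does not commit you to direct transcriptional action or to fully differentiated skin.

That leaves the possibility that no concentration satisfies every part of the rule, or that the clutches disagree about the lowest one. Finding that out is the purpose of a pilot, and the range up to 100 ng/ml is a sensible place to look, with intact caps showing what full restoration means and whole embryos confirming the stage and markers.

Book the frogs and run it as written.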